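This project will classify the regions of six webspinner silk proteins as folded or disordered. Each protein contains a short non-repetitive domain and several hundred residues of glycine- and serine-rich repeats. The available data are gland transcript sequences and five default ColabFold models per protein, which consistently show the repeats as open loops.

These models derive from MMseqs2 alignments, which can leave repeats almost uncovered and so produce coil in every model. Before classifying any region, we will count the non-gap sequences at each position. Shallow repeats will be searched again, unmasked, with Jackhmmer against UniRef90, small BFD and MGnify, which may deepen them hundreds of times over. We will verify the gain, repeat the prediction and report both results. Because this approach has had little testing, a newly recurring fold will be labelled an alignment-dependent candidate until checked by diffraction or NMR.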